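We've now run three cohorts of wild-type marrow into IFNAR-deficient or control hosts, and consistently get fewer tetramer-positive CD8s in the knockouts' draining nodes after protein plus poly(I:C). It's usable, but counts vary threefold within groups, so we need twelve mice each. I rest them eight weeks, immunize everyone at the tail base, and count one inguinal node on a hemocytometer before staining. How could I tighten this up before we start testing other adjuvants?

Sampling one inguinal node is probably your biggest source of noise. Tail base injections drain unevenly between sides and also reach the iliac nodes, so you're collecting a variable fraction of each response.

In order of likely payoff, I'd make these changes:

1. Split the dose into 25 to 50 µl on each side, with one person injecting anesthetized mice, and pool both inguinal and both iliac nodes.
2. Replace the hemocytometer with counting beads in an unwashed aliquot stained for CD8 and viability. Multiply that CD8 count by the tetramer-positive fraction of CD8s in your full stain, aiming for at least 200 tetramer events.
3. Use one immunization master mix and one lot of poly(I:C), annealed as the supplier directs, since potency varies.
4. Check blood T cell chimerism if you have congenic markers, and gate on donor cells. Surviving host T cells lack IFNAR in your knockouts, which could affect both the scatter and the phenotype.

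Your existing data offer a quick check: tight tetramer frequencies with scattered totals suggest recovery or counting, while scatter in both suggests drainage or biology.

Before testing other adjuvants, add unirradiated mice of both genotypes, and unimmunized controls for every group. Irradiated knockout hosts might trap circulating lymphocytes poorly, mimicking weak expansion, though that's only a possibility for IFNAR. Compare each group's fold increase in total and tetramer-negative node cells. If knockout hosts swell less, their effect on expansion remains unresolved, even using frequencies.

Try the technical changes in six ordinary B6 mice before reducing group sizes. Some spread will remain from the naive repertoire. If that dominates and your antigen is OVA, transferring a few thousand OT-I cells evens out precursor numbers.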